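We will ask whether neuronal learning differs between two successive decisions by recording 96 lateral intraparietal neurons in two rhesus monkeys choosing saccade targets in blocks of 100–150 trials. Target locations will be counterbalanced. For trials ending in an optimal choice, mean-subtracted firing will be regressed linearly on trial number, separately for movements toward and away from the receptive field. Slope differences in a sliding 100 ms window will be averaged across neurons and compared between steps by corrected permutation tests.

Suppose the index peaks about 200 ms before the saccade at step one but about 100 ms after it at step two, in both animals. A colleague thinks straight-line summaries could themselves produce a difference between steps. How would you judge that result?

The regression runs across trials, whereas the peak is located in time within a trial. Each window gets its own slope, and the toward-minus-away difference measures how much directional selectivity changes over the block at that moment. Nothing in the fit favours times before or after the saccade.

The colleague is right that learning is unlikely to be linear. If firing changes early and then levels off, a straight line will understate the early change, and if one step is learned faster, the two indices could differ in size for that reason alone. However, a given learning curve scales the slopes in all windows by about the same factor, making a peak taller or shorter without moving it.

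To manufacture this shift, step two would need a substantial presaccadic change that a line largely misses, such as one that rises and then reverses, alongside a postsaccadic change that it captures. Step one would have to behave differently, in both monkeys. That would itself be a difference in neuronal learning between steps. Smoothing is also too small an explanation, since the peaks are about 300 ms apart and the same 100 ms window applies to both.

Provided the corrected permutation tests support the difference, I would accept the result. The net change in directional selectivity over learning is strongest before the saccade for the first decision and after it for the second.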